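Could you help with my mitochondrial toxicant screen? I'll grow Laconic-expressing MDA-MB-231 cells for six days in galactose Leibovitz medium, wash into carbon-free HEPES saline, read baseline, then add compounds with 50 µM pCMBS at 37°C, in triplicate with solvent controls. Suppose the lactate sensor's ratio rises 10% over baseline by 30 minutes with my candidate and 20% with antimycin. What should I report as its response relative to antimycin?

Laconic reports cytosolic lactate, which builds up when mitochondria stop consuming pyruvate and pCMBS blocks export. Could the block alone trap enough lactate to mimic toxicity? That would require healthy cells to make it faster than they oxidise it. Six days in galactose pushes your cells towards respiration, and carbon-free saline leaves only a trickle of glycolysis from internal stores, which working mitochondria can consume. Your solvent wells with pCMBS should therefore stay close to baseline.

Report the candidate's response as 10/20, or **50% of the antimycin response at 30 minutes**, measured as change in sensor ratio. Include the concentrations tested and the spread across your triplicates.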